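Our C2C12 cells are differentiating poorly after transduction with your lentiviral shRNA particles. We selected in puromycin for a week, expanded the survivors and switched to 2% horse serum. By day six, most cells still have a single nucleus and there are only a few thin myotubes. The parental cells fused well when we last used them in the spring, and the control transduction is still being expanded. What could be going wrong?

My best bet is that the cells lost fusion capacity during selection and expansion. C2C12 cultures do this readily if they become confluent or grow back from few survivors.

- If culture history is responsible, the control transduction will probably fuse poorly too. Transduce early passage cells, select only until untransduced cells die (usually three to four days at 1 to 2 µg/mL puromycin), and keep them below 60 to 70% confluence.
- The stock or differentiation conditions may have changed since spring, in which case parental cells will also fail. Thaw an early vial and try another horse serum lot.
- The shRNA may itself impair differentiation, in which case both parental and control cells will fuse. Confirm knockdown and repeat with a second hairpin to check for an off-target effect.

To distinguish these, differentiate all three lines side by side as soon as the control is ready. Switch at 90 to 100% confluence, omit puromycin, feed daily, and stain for myogenin on day two and myosin heavy chain on day five. Little myogenin suggests failure to enter differentiation, whereas many myosin-positive cells with single nuclei suggest a fusion defect.

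Thaw that early vial now to save time. If your target proves necessary for differentiation, use an inducible hairpin or siRNA after myotubes form.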